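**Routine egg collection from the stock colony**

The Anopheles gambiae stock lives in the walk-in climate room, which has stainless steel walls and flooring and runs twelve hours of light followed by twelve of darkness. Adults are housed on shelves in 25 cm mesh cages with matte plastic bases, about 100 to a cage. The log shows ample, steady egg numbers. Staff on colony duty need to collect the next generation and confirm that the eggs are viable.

Collect these eggs in the ordinary dark period. A dim lamp over the dish is called for when females fly in a large cage with a reflective floor, where they often lay on the metal. Our females are confined to small cages and cannot reach the room's steel floor, so the standard bench procedure applies.

1. Schedule collection for two to three days after the blood meal. Females need this interval to digest the blood and mature their eggs.

2. Prepare one dish per cage by laying filter paper over a water-soaked sponge. The sponge keeps the paper wet until morning, so open water is unnecessary. Use cotton wool if no sponge is available.

3. Label each dish with the cage number and date. This lets you trace an unusual count or a poor hatch to its source.

4. Pass the dish through the sleeve before dusk, set it level and tie the sleeve shut. Females lay at night, so the paper must be ready when darkness falls.

5. Leave the room on its programmed cycle, with no extra lighting. Every female is already a very short flight from the paper, and the log shows that this arrangement yields well.

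6. Remove the dishes the next morning, checking that no adults come out with them. Keep the papers moist, because these eggs tolerate drying poorly.

7. Count or estimate the eggs and enter the number in the log. Using the same counting procedure each time makes a real decline easier to recognise.

8. Set aside about 200 eggs in water and score hatching after three days. An established colony can reach about 85–90%, and egg numbers alone do not show viability.

9. Transfer the eggs needed for the next generation to labelled larval trays on the day of collection. Starting them together keeps the larvae similar in age.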